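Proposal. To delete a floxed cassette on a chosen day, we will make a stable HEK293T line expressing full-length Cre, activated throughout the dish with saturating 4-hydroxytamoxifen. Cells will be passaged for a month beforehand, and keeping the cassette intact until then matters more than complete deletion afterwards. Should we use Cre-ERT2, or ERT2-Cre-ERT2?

Review. The second option restrains an enzyme at both ends, which invites the question of how it gets free. If each restraint must be cut off, and cutting is inefficient, few molecules lose both. This is a possible reason why Cre flanked by photocleavable PhoCl and ERT2 can change colour under violet light yet fail to recombine. That system works better with both anchors behind a single cleavage site.

Your protein has nothing to cut. Hydroxytamoxifen binds the ERT2 domains, and the fusion enters the nucleus intact, so incomplete cleavage cannot arise.

Choose ERT2-Cre-ERT2, the usual option when low background matters most. Its tighter control suits a month of passaging, and you can accept some loss of induced activity. Add the ligand as planned, and measure deletion against vehicle-treated cells.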